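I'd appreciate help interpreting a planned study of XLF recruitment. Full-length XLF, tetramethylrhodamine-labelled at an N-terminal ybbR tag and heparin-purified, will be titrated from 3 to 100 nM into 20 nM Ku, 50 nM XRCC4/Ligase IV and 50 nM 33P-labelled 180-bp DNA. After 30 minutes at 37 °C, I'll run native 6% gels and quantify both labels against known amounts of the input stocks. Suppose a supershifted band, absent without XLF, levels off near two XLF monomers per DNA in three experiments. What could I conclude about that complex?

You could conclude that the supershifted complex contains, on average, about two XLF monomers per DNA at saturation. Since XLF is a stable homodimer, the natural reading is that one dimer is recruited to a DNA-bound Ku–XRCC4/Ligase IV complex.

The band's dependence on XLF and its fluorescence together show that XLF is part of it. Measuring both labels in that same band gives its composition regardless of how much DNA remains free. The plateau is also informative. With 20 nM Ku, you can form at most about 20 nM Ku-bound DNA, which would take up 40 nM XLF monomer at one dimer each. Your highest concentration exceeds that, so the ratio isn't levelling off simply because XLF has run out.

Incomplete labelling might seem a reason to suspect an undercount, since two half-labelled dimers would be as bright as one fully labelled dimer. However, your standards are known amounts of the same XLF stock, so the unlabelled fraction is present in both and cancels. A twofold error would require substantial unlabelled protein that also bound much better than the labelled form, and there is little reason to expect that from a small dye on a terminal tag.

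Although each DNA has two ends, you have only 20 nM Ku for 100 nM ends. Assuming roughly independent loading, around 80–90% of Ku-bound molecules will carry just one Ku. The ratio per DNA should therefore approximate the ratio per occupied end.

As with any native gel measurement, the number describes the complex that persists through electrophoresis. I would report the mean and spread of the three plateau values and describe the result as saturable, stable recruitment of approximately one XLF dimer per DNA in the complex.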